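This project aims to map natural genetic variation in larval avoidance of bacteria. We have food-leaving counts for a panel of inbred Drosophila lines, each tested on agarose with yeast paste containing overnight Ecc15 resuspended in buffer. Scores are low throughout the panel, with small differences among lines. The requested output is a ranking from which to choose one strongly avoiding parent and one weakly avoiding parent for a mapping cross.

**Suitability of the data.** We will not choose parents from the agarose scores. On that surface, larvae generally stay on Ecc15, seemingly because stationary-phase cells need nutrients from the plate to become repellent, even when mixed with yeast. Ranking these scores could select for wandering or noise.

**Validation.** We will blend 100 µL of bacteria at OD600 200 with 0.5 g of yeast and place 100 µL portions on LB agar and agarose. After 30 minutes at room temperature, each plate will receive at least 40 rinsed wild-type second instars. We will proceed if most leave on LB within 2.5 hours in darkness.

**New measurements.** Every line will be rescored on rested LB patches, in triplicate in three independent experiments. Controls on LB will be clean yeast, heat-killed Ecc15 and harmless E. coli at matched density.

**Choice of parents.** Each line's score will be its fraction off live Ecc15 minus its fraction off clean yeast at 2.5 hours. We will cross consistently high and low lines, accepting low scores only from sessions in which the wild-type reference left.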